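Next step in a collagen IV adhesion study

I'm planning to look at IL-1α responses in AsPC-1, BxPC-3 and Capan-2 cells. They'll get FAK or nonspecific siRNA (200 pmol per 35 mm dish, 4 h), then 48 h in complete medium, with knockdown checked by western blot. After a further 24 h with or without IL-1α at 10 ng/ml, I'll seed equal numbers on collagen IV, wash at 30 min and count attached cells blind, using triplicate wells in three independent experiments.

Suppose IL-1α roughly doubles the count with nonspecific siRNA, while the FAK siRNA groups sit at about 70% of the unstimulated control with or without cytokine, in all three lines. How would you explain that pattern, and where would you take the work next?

Attachment to collagen IV within 30 minutes depends mainly on β1 integrins, and FAK helps turn their initial binding into adhesion that survives washing. Your pattern has two parts: a modest fall in basal attachment and complete loss of the cytokine response.

Could FAK knockdown simply be killing cells? Seeding equal numbers after treatment corrects for earlier losses, and 30 minutes leaves little time for more. Even if 30% of the seeded cells were dying, which could account for the lower baseline, responsive survivors would still double from 70% to about 140%. To flatten that, IL-1α would have to disable just enough additional cells to cancel its own effect in all three lines, which is implausible.

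The best explanation is that IL-1α-enhanced adhesion requires FAK, while most basal attachment persists after knockdown. Next, confirm specificity by rescue with siRNA-resistant FAK. Then map the pathway by measuring FAK Tyr397 phosphorylation and β1 integrin surface levels and activation after IL-1α, blocking β1 to identify the receptor, and testing whether ERK activation is lost with FAK.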